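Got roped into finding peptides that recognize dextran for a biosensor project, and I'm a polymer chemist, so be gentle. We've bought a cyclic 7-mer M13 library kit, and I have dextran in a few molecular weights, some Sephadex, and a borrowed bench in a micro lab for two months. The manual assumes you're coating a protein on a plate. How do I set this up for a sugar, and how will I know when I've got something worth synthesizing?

Use the Sephadex as your target and skip the plate. It is crosslinked dextran, so you can wash the beads, then release binders with soluble dextran, which favors peptides that recognize the free polymer. G-50 is a reasonable start.

1. Spend week one practicing titering (counting phage as plaques) with a labmate. Use filter tips, and keep reducing agents away, since they open the peptide's disulfide ring.
2. Block 50 µL of swollen beads for an hour with 0.5% BSA in Tris-buffered saline (TBS).
3. Preincubate 10^11 phage in 1 mL of TBS with 0.1% Tween 20 in an empty blocked tube to remove sticky clones. Transfer the liquid to the beads and rotate for an hour.
4. Wash five times in that buffer, moving to a fresh tube for the last wash.
5. Elute for an hour with 10 mg/mL dextran of about 10 kDa. If recovery is poor, use the manual's acid elution.
6. Titer, amplify according to the manual, and repeat for three or four rounds, increasing to ten washes. Save half of each eluate after round one as insurance.
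7. Sequence 20 to 30 plaques, then test repeated sequences or shared motifs as individual clones.

A clone is worth synthesizing if it reproducibly gives about tenfold higher recovery than an unselected clone, soluble dextran suppresses that binding dose-dependently, and it binds poorly to a control such as agarose beads. Check glucose too if your samples will contain it. Frequency alone can mislead, because fast growers also take over.

Allow a week per round and three weeks for clone testing. Order three to five peptides plus a scrambled control, disulfide-cyclized, with a C-terminal spacer and biotin. Expect weak binding, since each phage carries up to five copies, and cluster the peptides on streptavidin for testing.

If nothing enriches, try biotinylated dextran on streptavidin beads. Concanavalin A binds dextran and makes a useful positive control or fallback sensor reagent.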